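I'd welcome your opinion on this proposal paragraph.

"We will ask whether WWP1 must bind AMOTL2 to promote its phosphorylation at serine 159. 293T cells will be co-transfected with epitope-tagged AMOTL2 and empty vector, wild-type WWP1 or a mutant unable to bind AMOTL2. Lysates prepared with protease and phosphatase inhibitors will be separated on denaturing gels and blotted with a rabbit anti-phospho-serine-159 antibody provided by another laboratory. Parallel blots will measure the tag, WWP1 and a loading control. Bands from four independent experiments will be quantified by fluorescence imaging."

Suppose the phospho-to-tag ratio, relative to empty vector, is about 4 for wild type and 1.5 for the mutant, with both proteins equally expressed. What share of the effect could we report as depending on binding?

You could report that roughly 80% of the WWP1-induced increase depends on binding. Wild type raises the ratio by 3 units above empty vector and the mutant by 0.5, so the share lost is (3 − 0.5)/3, or about 83%. Calculate this within each of the four experiments and give the mean with its uncertainty.

With a borrowed antibody, it is natural to ask whether some signal comes from unphosphorylated AMOTL2. That contribution would scale with the amount of AMOTL2, adding about the same constant to every phospho-to-tag ratio. It would compress the fold changes, but it cancels from the differences used to calculate the share. Recognition of another phosphosite would distort the share only if that site contributed substantial signal and responded differently to the two constructs, and nothing here suggests that.

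The design suits the question, and equal expression rules out a shortage of mutant protein as the explanation. I would write that "loss of AMOTL2 binding removed about four-fifths of the WWP1-induced increase in serine 159 phosphorylation."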